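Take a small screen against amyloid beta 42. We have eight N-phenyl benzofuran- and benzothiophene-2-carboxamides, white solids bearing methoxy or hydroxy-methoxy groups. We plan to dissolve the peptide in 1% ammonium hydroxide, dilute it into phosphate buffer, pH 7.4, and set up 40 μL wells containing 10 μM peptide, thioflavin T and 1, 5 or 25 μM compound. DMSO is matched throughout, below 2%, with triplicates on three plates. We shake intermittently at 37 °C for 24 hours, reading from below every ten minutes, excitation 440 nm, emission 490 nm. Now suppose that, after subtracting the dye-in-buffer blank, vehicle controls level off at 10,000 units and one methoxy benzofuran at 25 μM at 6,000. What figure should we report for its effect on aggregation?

The signal has fallen by 4,000 units out of 10,000, so I need to consider whether anything besides reduced fibril formation is likely to account for that much.

My first thought is optical interference, since these compounds are aromatic and the blank omits them. But they are white solids whose chromophores should absorb in the ultraviolet, well short of 440 and 490 nm. Losing 40% through an inner filter effect would take an effective absorbance of about 0.2. At 25 μM over a few millimetres, that requires an extinction coefficient of roughly tens of thousands per molar per centimetre, as in a strongly coloured dye. They should also be barely excited at 440 nm, and any fluorescence would raise the reading. I can set that aside.

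Could the compound displace thioflavin T from fibrils? That is harder to exclude, but it would have to remove about two fifths of the bound dye signal, and nothing given points to such competition from this neutral amide. Adding it to finished fibrils and looking for an immediate drop would check this, while sedimentation would support a specific claim about fibril mass.

For this screen, I would report about 40% inhibition of Aβ42 aggregation at 25 μM, as measured by plateau thioflavin T fluorescence relative to vehicle, with 10 μM peptide over 24 hours.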